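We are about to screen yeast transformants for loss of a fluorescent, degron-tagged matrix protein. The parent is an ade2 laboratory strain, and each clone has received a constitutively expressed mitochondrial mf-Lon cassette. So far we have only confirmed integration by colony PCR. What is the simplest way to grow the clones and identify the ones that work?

Screening log-phase cells from rich medium is the routine choice, but it could make every clone look like a failure. In ade2 yeast, even constitutive mf-Lon clears its target only after adenine dwindles and growth slows. Put each fresh colony into 5 mL of synthetic complete medium with 19 mg/L adenine, and shake at 30°C for 16–18 hours. Let the cultures redden, without adding adenine or fresh medium. Image them beside the protease-free parent grown identically, and keep clones whose mitochondrial fluorescence has largely gone.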